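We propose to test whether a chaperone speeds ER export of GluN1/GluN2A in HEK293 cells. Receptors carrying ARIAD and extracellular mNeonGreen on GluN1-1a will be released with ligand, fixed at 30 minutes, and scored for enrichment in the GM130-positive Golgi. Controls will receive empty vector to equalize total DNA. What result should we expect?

Review: Unequal DNA loads would be the usual objection, but your empty vector covers that. My concern is that you infer traffic from the contents of one compartment, which can stay nearly empty if arrivals soon leave. Certain tagged proteins deliver RNA into plant peroxisomes yet are barely detectable there, possibly because they are then destroyed or exported.

Your Golgi signal may likewise stay flat in both groups, making a useful chaperone seem inert. GluN1/GluN2A can reach the surface within an hour without detectable Golgi buildup, although GluN1/GluN3A does collect there. Fast passage is only one possible explanation.

Labs disagree, so pilot both Golgi and surface readouts, with GluN1/GluN3A at 0 and 30 minutes as the Golgi control. Plan to judge the chaperone after 60 minutes in 1 µM ligand, staining unpermeabilized cells with anti-mNeonGreen and dividing by native mNeonGreen fluorescence.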